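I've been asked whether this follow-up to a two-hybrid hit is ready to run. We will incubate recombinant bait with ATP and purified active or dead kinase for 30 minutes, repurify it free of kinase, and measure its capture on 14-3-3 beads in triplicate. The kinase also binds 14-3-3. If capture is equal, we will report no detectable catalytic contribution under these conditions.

We would be disabling one function and judging it by an end result. That misleads whenever something else can sustain the result. A plant immune receptor, for instance, can still pull down a pathogen protein after losing its recognition domain, because the remainder supports the association.

In yeast, the second route would probably be the kinase holding bait and prey together. That is why growth with a dead mutant leaves phosphorylation undetermined. But a bridge has to be present when the partners meet, and our bait is repurified before it sees the beads. Only the modification carries over.

So the kinase's affinity for 14-3-3 can't prop up capture in the dead sample, and the comparison means what we intend. I'll run it as written, comparing bound bait relative to input.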